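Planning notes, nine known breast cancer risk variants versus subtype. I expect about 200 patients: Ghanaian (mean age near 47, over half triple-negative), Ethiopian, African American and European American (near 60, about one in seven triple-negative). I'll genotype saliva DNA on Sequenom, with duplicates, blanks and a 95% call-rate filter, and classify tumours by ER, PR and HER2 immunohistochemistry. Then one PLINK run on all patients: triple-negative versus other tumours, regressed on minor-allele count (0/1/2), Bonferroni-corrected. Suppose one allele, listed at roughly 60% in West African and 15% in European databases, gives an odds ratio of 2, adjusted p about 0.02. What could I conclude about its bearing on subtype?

Your regression responds to anything that makes an allele commoner among triple-negative patients. Here the allele count also reports ancestry, since this allele is four times as frequent in West Africans as in Europeans. Your Ghanaian patients are also younger and far more often triple-negative, whether through genetics, referral patterns or fixation problems that weaken receptor staining.

Imagine that the allele does nothing to subtype. As a rough illustration, take 50 Ghanaian patients with 28 triple-negative tumours and 50 European Americans with seven. At the database frequencies, the allele would make up about 51% of alleles in the triple-negative group and 30% in the rest, giving an allelic odds ratio near 2.4. Your other two groups would shift that figure, but pooling alone can readily produce an effect the size of yours. Duplicates and call-rate filters cannot help, because the genotypes are correct, and Bonferroni correction does not remove confounding.

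You could therefore conclude only that the allele and triple-negative disease occur together in this mixed sample. The likeliest explanation is population structure, and I would expect the odds ratio to shrink towards 1 once that is handled. Estimate the association within each group, adjusting for age and counting the same allele throughout, then combine the estimates. Add ancestry-informative markers, particularly for the admixed African American patients, since nine risk variants cannot supply reliable ancestry estimates. A consistent within-group effect would support a link to subtype, although 200 patients will give wide intervals and may leave a modest effect unresolved.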